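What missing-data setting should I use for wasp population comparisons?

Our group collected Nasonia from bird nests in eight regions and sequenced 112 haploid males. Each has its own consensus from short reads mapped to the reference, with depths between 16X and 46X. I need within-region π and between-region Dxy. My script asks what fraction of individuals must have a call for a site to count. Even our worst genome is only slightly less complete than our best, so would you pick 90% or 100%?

Best answer: Genomes like yours are made by an aligner that struggles with divergent reads and a caller that may lean toward the reference base. That is probably why shallow ones look too close to the reference and to other samples, even when they have hardly any extra gaps.

I would pick neither setting. Failures concentrate at variable sites and accumulate across individuals. A strict setting can thus suppress the visible depth effect while sacrificing most polymorphism and enriching for reference-like sequence. Put your threshold on each wasp's mean depth.

1. Filter males independently. Start by rejecting mapping quality below 20, consensus quality below about 30, heterozygous calls, sites within 5 bp of indels and long segments shared between relatives.

2. For any two males, use d = differences / sites called in both. Invariant sites belong in the denominator.

3. Put depth on the horizontal axis and plot both distance to the reference and mean d to a fixed panel. Pick a panel about equally related to all eight regions, or ancestry will confuse the picture.

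4. Set aside males below the point where the rise levels out. The evidence behind this is taxonomically narrow, and low-diversity wasps may show less effect, so use your own plot.

5. With the rest, take mean d within regions as π and across regions as Dxy, per chromosome arm.

6. For a region left without two deep males, report its π divided by that of similar-depth males from one well-sampled region, over the same genomic intervals.

7. Plot again. If the lingering effect approaches your regional differences, multiply distances by f(standard depth)/f(observed depth), using your fitted curve f.

8. Repeat without admixed segments and inverted chromosomes, if present.

To see what your script's setting costs, increase it gradually and record polymorphic sites, π and reference distance. A per-site decline shows selective removal of variation. Even your deepest males may miss some diversity, so emphasize comparisons among regions.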